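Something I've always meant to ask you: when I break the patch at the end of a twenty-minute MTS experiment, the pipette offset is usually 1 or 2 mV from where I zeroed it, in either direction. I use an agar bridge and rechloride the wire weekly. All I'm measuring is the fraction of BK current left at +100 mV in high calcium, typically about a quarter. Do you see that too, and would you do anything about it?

A drift of 1 or 2 mV over twenty minutes is normal, and I wouldn't do anything about it. Because it goes in either direction, it isn't biasing your average.

At +100 mV in high calcium, BK open probability is normally near its plateau, so the offset mainly changes the driving force. In symmetrical potassium that is at most 2%, which turns 25% remaining into somewhere between 24.5 and 25.5%.

Keep the bridge and the weekly rechloriding, and note the final offset with each recording. If it starts exceeding about 5 mV, rechloride both wires and replace the bridge.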